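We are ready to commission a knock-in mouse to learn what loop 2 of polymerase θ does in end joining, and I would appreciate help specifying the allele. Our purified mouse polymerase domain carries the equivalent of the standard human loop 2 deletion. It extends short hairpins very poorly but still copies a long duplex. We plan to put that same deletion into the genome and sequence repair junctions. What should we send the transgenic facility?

Hold the order until you know whether the defect comes from the loop's body or from one residue at its edge. The standard deletion can remove a primer-contacting arginine, so your mouse might merely report the loss of that contact. Long duplexes may tolerate its absence, which makes that control inconclusive.

Place both endpoints on a DNA-bound structure and mark the contacts. Purify three more proteins: an interior deletion that keeps every contact, your current deletion with only the arginine restored, and an arginine-to-alanine mutant with the loop intact. Titrate them alongside your existing proteins over a thousandfold range, and find the amounts giving equal hairpin extension.

If the first two are active and the third is impaired, your phenotype belongs to the hinge. If the first two are folded yet defective, the body probably contributes.

In either case, send the interior deletion as the allele that tests the loop. Hairpin activity cannot establish what happens during end joining, so compare the same variants in cultured cells before committing to animals.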